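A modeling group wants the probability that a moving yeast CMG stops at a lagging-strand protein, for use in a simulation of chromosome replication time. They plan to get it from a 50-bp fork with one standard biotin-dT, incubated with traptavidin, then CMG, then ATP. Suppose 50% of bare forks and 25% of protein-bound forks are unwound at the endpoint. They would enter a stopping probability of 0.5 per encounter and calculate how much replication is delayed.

Unwound product appears only when CMG both loads productively and travels through the duplex, so roughly, yield = loaded fraction × completion probability.

**Does the yield ratio give the stopping probability?**

It does so only if loading is equal on both forks. Traptavidin bound beforehand can halve unwinding by interfering at loading, which could explain this entire drop. Applying 0.5 at every obstacle could then greatly exaggerate the delay.

**What should they measure instead?**

They should load CMG on bare fork with ATPγS, add saturating traptavidin, and start with ATP plus excess free biotin. Roadblock-free and roadblock-first reactions should run alongside, with the modified strand labeled. The bound fraction must match a reaction without free biotin, and helicase-free duplex must retain traptavidin under the same challenge.

**What belongs in the simulation?**

They should calculate 1 − (helicase-first yield ÷ roadblock-free yield). A clearly positive value calls for single-turnover kinetics and a melting assay, because duplex stabilization also lowers yield. If the value is near zero, they should discard 0.5 and model this obstacle as causing no detectable permanent stops.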